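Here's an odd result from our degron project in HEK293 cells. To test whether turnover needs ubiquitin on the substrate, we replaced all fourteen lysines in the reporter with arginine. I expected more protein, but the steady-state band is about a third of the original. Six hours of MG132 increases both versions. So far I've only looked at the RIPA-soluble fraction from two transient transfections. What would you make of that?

My best bet is that fourteen substitutions have impaired folding, so the mutant is partly lost to the RIPA pellet or cleared by quality control. Arginine preserves charge, but does not always preserve stability.

The MG132 response suggests that both versions are proteasome substrates, but does not establish ubiquitin independence. Ubiquitin can attach to the N terminus or to serine, threonine or cysteine, and MG132 can also boost CMV-driven expression.

I would consider these explanations in order:

- The mutant is insoluble. Compare equal cell equivalents of RIPA supernatant, pellet and whole cells lysed in 2% SDS. If the totals match, use whole-cell lysates from now on and try less DNA.
- It is degraded faster. Run a chase with 50 to 100 µg/mL cycloheximide, sampling at 0, 0.5, 1, 2, 4 and 6 hours. Include both versions with the degron inactivated. If the lysine-free one is still unstable, you have created a new degradation signal.
- Less is being made. Two transient transfections could mislead you, especially with one plasmid prep. Repeat three times with fresh, fully sequenced DNA and a cotransfected control, and check mRNA if the gap persists.
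- The antibody sees it less well. Check this today, since FLAG, Myc and V5 all contain lysines, as may an epitope in the reporter itself. If you changed one, use HA, which has none.

Start with the fractionation, with and without MG132. Then, for your original question, repeat the chase with the E1 inhibitor TAK-243 at about 1 µM, confirming that ubiquitin conjugates disappear. Continued turnover that MG132 blocks supports ubiquitin independence. Stabilisation means that ubiquitination is needed somewhere, and a denaturing pulldown with His-tagged ubiquitin can show whether it is on the reporter.

If the mutant proves badly folded, restore the structurally important lysines or move the degron onto a carrier known to tolerate lysine removal. Check any linkers and tags for leftover lysines too.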